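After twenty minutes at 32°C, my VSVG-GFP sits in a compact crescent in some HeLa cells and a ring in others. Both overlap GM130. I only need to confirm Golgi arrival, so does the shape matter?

No, the shape doesn't matter for confirming arrival. The HeLa Golgi varies from a compact crescent beside the nucleus to a ring, depending on cell shape, cell cycle stage and how the ribbon sits around the centrosome relative to your viewing angle. Twenty minutes at 32°C is also when you would expect ts045 VSVG to be concentrated there, so overlap with GM130 in both patterns is the result you want.

Score each cell by whether GFP has accumulated in the GM130 region and the reticular ER signal has faded, compared with a coverslip fixed straight from 40°C. If you want a number, make a mask from the GM130 channel and divide the background-subtracted GFP inside it by the whole-cell GFP. That works equally well for crescents and rings. Keep exposures identical and avoid saturating the Golgi, which will be much brighter than the ER.

Don't worry if the two signals are slightly offset at high magnification. GM130 marks the cis side, and some cargo will already have moved further through the stack. You can count both shapes as Golgi arrival and carry on.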